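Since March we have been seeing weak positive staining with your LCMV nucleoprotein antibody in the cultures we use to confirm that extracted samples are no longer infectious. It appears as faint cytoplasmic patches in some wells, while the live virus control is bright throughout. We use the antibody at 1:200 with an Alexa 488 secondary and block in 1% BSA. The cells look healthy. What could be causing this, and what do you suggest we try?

Background staining is most likely, but LCMV grows without obvious cell damage, so healthy cultures do not exclude infection. Please hold the samples in containment while you check these possibilities.

1. A reagent may have changed or aged around March. Stain uninfected cells with and without primary, comparing lots if possible. If either shows patches, spin the antibodies at about 12,000 g for ten minutes, block in 5% serum from the secondary's host species, and try the primary at 1:500 and 1:1,000. Use identical exposures throughout.
2. Noninfectious nucleoprotein in the extract may be sticking to cells or being taken up. This appears within hours and fades with passage. Wash after adsorption and include an early fixed well for comparison.
3. Live virus may be surviving extraction or spreading from the control. Look for foci that brighten and expand, review any extraction changes, and plate the control separately. Thaw fresh cells too, as stocks can become persistently infected.

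The deciding test is to passage supernatant from suspect wells onto fresh cells, then stain after three days and compare early and late RNA levels by RT-qPCR. Include a low-dose virus control so that staining changes do not hide real positives. If signal transfers or rises, contact your biosafety officer and review the samples already released. If only the primary causes background, send us the lot number and images.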